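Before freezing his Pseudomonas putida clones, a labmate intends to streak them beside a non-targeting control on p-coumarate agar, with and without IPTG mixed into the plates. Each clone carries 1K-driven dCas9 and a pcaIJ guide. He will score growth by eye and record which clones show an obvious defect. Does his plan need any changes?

These same clones should receive IPTG only after growth starts when they are used to make β-ketoadipate in liquid, since earlier induction costs product. Here, though, he is simply confirming a strong defect on agar, with no yield or minimum rate to measure. Poor growth that appears only with both the guide and IPTG is a valid positive, although a healthy streak would not disqualify the guide. He should go ahead and streak directly onto plates that already contain the inducer.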